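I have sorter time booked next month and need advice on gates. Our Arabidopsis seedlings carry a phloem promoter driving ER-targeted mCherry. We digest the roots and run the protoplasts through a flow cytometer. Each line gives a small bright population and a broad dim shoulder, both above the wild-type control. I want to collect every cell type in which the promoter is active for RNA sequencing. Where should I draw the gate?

Most people would collect everything brighter than wild type. However, this construct can also yield free mCherry, which may have crossed plasmodesmata before digestion, and your cytometer cannot tell where a cell's protein was made. First, take thin confocal sections through dim cells' nuclei in intact roots, exposing for those cells. A network and a ring around a dark nucleus support expression. Filled nuclei and cytoplasm alone suggest imported protein, without excluding weak expression. No established intensity cutoff separates them, so if you see filled nuclei, check and sort using ER-targeted YFP under the same promoter.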